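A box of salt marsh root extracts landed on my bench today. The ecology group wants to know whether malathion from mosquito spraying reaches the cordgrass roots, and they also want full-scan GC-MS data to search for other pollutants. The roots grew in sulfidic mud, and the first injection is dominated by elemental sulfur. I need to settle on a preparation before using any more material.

Ordinarily I would rule out copper on seeing malathion and make up tetrabutylammonium sulfite. The flaw is that I would be treating all copper as fine powder. Coarse granules should leave nearly nine tenths of the malathion in a solvent spike, probably because they expose less surface. Sulfite is no milder overall and recovers some compounds badly, which matters when I am hunting unknowns.

So I will order high-purity 10–40 mesh granules. They get concentrated hydrochloric acid, followed by three washes each of ultrapure water, methanol and then dichloromethane. I will feed in half teaspoons until the newest stays untarnished, refrigerate overnight, and add more if it has darkened by morning.

I have only slim, solvent-based evidence, so root extracts need their own check. I will spike in triplicate, add internal standard afterward, subtract native malathion, and calculate 100 × treated / untreated normalized response. I also need a treated blank and no sulfur peak at m/z 64 and 256. Recovery well under 80% would send me back to grain size, residual acid and dose.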